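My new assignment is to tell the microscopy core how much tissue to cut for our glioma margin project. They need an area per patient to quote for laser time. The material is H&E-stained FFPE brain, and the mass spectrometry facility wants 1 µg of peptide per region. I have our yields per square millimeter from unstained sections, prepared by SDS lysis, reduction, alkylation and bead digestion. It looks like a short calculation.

The area is the required peptide mass divided by yield per area, but I can't assume our unstained figure transfers. When DTT and iodoacetamide go straight into H&E lysate, as little as a fifth of the usual peptide may come out. My estimate could then be fivefold too small.

I would rather fix the preparation than book five times the cutting. I'll make the SDS lysate without either reagent, add 200 µg of SP3 beads and 2.5 volumes of acetonitrile, and shake for 10 minutes. Two 70% ethanol washes and an acetonitrile wash come next. Reduction, alkylation and digestion follow on the washed beads, which should bring recovery close to our unstained value.

Eosin is only the likely culprit, and I don't know the size of the effect in our tumors. Before quoting, I'll put matched stained and unstained spares from several patients through both sequences and measure total peptide by fluorescence. I'll calculate the area from the stained, washed-first yield at our section thickness, with a margin for variation between patients.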